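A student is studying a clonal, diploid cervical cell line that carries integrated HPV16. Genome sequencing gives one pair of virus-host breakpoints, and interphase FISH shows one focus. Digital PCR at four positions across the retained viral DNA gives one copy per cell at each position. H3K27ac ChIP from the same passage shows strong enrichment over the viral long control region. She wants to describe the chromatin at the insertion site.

Assign the viral ChIP signal to the mapped insertion, and analyze it as ordinary enrichment over input.

**Question 1. When would that assignment be unsafe?**

It would be unsafe in a line with many viral copies. An array alternating viral and host DNA can coexist with a virus-only tandem array, whose two host junctions are easily missed. One breakpoint pair, one focus and matching viral and flanking amplification do not exclude this. Fiber-FISH and a single-cutter Southern blot are then needed to divide the copies, and viral enrichment is an average over all arrays.

**Question 2. Which observation settles the matter here?**

Digital PCR finds one copy per cell at all four positions. The mapped insertion accounts for that copy, leaving none to form another array. The single focus would not have been enough.

**Question 3. What should she do next?**

She should calculate ChIP/input over the long control region, compare it with positive and negative control regions across replicates, and report it for this site. No further structural work is needed.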